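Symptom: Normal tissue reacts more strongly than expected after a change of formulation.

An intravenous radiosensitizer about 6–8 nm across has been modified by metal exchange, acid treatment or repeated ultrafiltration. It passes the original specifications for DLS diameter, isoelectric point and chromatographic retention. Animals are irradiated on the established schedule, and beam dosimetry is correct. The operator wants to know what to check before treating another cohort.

Possible cause: The modified particles are still circulating when the beam comes on. Processing can deplete the smallest particles, and in this range an extra 1–2 nm may delay renal clearance by many hours. DLS resolves that poorly because its signal scales with the sixth power of diameter. Passing all three specifications therefore does not validate the old schedule.

Diagnosis: Compare original and modified material in one session by Taylor dispersion analysis with ICP-MS detection. Resolve particles and fragments by fitting a sum of Gaussians. For each component, obtain D = r²t/(24σ²), with r the capillary radius, t the mean elution time and σ² the temporal variance. Convert to diameter as kT/(3πηD), using thermal energy kT and viscosity η.

The decisive check is in animals, and it is needed even when diameters agree. Give each formulation at the treatment dose in your tumor model. Collect at least three animals at each of the established interval, 1, 4 and 24 hours and 7 days. Quantify every metal in blood, tumor, kidney, liver, spleen and irradiated normal tissues. Serial MRI can bridge gaps, provided you allow for differences in gadolinium per particle.

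Remedy: Reschedule each formulation to a time when blood and neighboring tissue levels have dropped and tumor content is still high. Do not simply choose the tumor maximum, which can coincide with heavy circulation. If clearance occurs between two samples, add points there.

Follow-up: Compare tissue metal ratios with the injected ratio. Agreement supports stability but does not prove it. If liver uptake has increased, examine liver enzymes and histology. When formulations end up on different schedules, include matched-interval groups before attributing any benefit to composition.

Limits: The size mechanism is a hypothesis resting on sparse mouse evidence, so confirm delayed clearance in your own blood samples. This entry does not apply to intratumoral injection and may matter less far from the renal threshold.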